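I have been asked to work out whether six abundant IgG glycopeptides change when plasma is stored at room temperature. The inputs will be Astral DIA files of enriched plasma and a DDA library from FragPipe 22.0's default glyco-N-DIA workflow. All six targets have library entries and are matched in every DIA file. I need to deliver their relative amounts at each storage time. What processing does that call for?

This workflow loses close to half of plasma glycopeptide identifications at library building, so I would search the DIA directly in Byonic if I needed a full inventory. But my six targets are in the library and are matched in the runs. Whatever removes the others has left mine alone, and library searching quantifies abundant, matched glycopeptides reproducibly. I will keep the library, extract the six peak areas, normalize consistently and compare each storage time with time zero, reporting the results for those six targets.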